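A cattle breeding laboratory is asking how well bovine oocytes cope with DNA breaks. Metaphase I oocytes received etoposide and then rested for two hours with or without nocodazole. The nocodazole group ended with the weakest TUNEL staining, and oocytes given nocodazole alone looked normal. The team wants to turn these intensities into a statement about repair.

TUNEL fluorescence arises when an enzyme reaches DNA ends, so signal is roughly breaks multiplied by accessibility. Either factor can lower it. In mouse oocytes, damage combined with recovery without microtubules disorganises bivalents, probably hiding ends that remain broken. Both insults are required, so a normal drug-only control settles nothing.

It follows that intensities are comparable only when structure is. Count cruciform bivalents in both recovered groups. If nocodazole reduced them, report probable under-detection. Because this is unconfirmed in cattle, check by comet assay, which needs no enzyme access, before claiming repair.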